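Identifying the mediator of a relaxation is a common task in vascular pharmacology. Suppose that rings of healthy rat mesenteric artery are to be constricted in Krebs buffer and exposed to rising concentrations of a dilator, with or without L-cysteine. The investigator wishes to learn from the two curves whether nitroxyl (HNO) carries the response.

The buffer should contain EDTA. Without a chelator, 3 mM cysteine given just five minutes beforehand does not inhibit relaxation of these arteries even to Angeli's salt, an established HNO donor. It does work in diabetic arteries in that buffer, so one group cannot serve as the control for another.

Use EDTA throughout, and compare complete concentration-response curves. Either reduced potency or a reduced maximum constitutes inhibition, which supports a role for HNO without proving it. A negative result from chelator-free buffer is inconclusive unless it has its own positive control.

Is EDTA certain to make the test work? For Angeli's salt in healthy rat mesenteric arteries, it can be relied on to restore inhibition. The customary concentration of about 26 µM, however, is only a first setting to try, and the benefit is not established for other vessels, species, donors or endogenous HNO. In those cases, run Angeli's salt with and without 3 mM cysteine in the same buffer and experimental group, and proceed once cysteine moves that curve rightward or lowers its plateau.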